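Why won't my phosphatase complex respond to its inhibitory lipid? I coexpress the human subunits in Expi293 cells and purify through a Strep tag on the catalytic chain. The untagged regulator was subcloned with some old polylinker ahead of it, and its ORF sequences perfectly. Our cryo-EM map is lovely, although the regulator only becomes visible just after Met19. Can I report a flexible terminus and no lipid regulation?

Not yet, because those residues may be absent. Leftover polylinker may shift initiation to Met19, giving a protein that assembles well but has lost regulation. Reclone without it, preserving residue two, and make a control deliberately starting at Met19. Run both purified complexes beside your current preparation on a gel resolving 2 kDa. Intact regulator should form one band above the control, whereas a match or doublet suggests truncation. Then repeat the lipid titration with all three. Many leaders are harmless and the mechanism is unproven, so confirm doubtful bands by mass spectrometry.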